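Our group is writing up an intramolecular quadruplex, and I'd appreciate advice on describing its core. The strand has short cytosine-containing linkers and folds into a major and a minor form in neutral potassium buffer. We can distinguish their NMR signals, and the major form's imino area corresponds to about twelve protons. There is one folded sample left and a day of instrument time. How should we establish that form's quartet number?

Titrate that folded sample to below pH 6 and recount, without reannealing it. Record at 25 °C near pH 7.2, 6.5, 5.8, 5.0 and 4.5.

Your linkers are the reason. If their cytosines form pairs that cap the core, interconversion of charged and uncharged pairs can make the underlying quartet's four iminos undetectable in neutral buffer. You would see twelve protons from a core containing sixteen. I wouldn't spend the day on low temperatures, which may never freeze out this exchange.

At every step, measure the major-to-minor ratio from resolved aromatic peaks. If it holds and the fingerprint persists while imino intensity grows, you are probably uncovering part of the same structure. A fresh peak set points to refolding, in which case the acidic count cannot describe your neutral form.

At maximum intensity, sum the major form's Hoogsteen imino area, divide by its average resolved one-proton area, and divide again by four. One recovered peak may contain several protons.

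Support for this mechanism is limited, and your fold may hide nothing. Finish with a NOESY at the best pH to trace each quartet's H1–H8 cycle.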